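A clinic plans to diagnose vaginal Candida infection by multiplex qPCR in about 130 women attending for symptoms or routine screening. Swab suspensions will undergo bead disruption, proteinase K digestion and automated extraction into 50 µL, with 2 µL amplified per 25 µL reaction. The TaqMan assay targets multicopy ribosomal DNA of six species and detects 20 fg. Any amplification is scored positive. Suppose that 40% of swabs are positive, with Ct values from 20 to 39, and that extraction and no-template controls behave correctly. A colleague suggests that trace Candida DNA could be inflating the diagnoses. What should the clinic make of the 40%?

If these diagnoses turned out wrong despite perfect controls, where would I look? I would first consider DNA introduced in the laboratory. That could explain an occasional late signal, but contamination sufficient to produce a good share of about 52 positives should also appear in some blanks, so it is unlikely to be the main problem.

The step that no control examines is the translation of "amplified" into "infected". Candida lives harmlessly in the vagina of roughly 10 to 20% of women by culture, and often more by PCR. A blank contains no vaginal flora, so it stays negative however many carriers are misdiagnosed.

Would ordinary carriage be enough to register? I make 20 fg roughly one yeast genome. Each reaction receives a twenty-fifth of the extract, so a few dozen cells entering extraction, or perhaps a few hundred allowing for losses, could score positive. Carriers can easily exceed that. If roughly a fifth of these women are carriers, that is 26 people, or half of the positives. With screening attendees included, the colleague's concern is large enough to change the interpretation.

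Could a Ct cutoff rescue the diagnosis? The span from 20 to 39 represents roughly a 500,000-fold range of template, and the latest signals suggest very little yeast. However, loads overlap between carriage and disease, and also depend on how much material the swab collected. An arbitrary cutoff would still misclassify women.

I would report the 40% as the proportion with detectable Candida DNA, and expect the proportion with candidiasis to be substantially lower. The clinic should separate symptomatic from screening attendees and require compatible symptoms and signs for diagnosis, supported by microscopy or culture and consideration of other causes of vaginitis. Any Ct threshold needs validating against that clinical definition. Positive women without symptoms generally need no treatment.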